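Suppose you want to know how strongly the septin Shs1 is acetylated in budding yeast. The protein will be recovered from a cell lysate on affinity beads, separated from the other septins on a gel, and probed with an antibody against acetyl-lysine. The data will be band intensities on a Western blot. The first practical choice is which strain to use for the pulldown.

Use a strain in which Shs1 is untagged and its partner Cdc11 carries GFP. Tagging Shs1 itself seems more direct, but C-terminal GFP, or even a small triple-HA tag, makes its acetyl-lysine signal much weaker, so you could underestimate the modification or mistake it for background. The same precaution is worth taking with any target whose stable partner is easy to tag. Capture Cdc11-GFP, identify native Shs1 by its absence from a deletion strain, and read that band's blot signal against its amount on a silver stain.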